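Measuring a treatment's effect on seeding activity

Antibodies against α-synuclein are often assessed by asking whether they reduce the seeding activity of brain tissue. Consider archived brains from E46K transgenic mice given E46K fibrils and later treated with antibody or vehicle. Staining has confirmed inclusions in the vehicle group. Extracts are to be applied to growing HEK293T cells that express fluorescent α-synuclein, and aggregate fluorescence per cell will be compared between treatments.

This comparison requires a reporter that responds to the vehicle group. Choose full-length E46K,A53T α-synuclein–YFP. A reporter bearing only the matching E46K mutation may leave both groups at baseline, concealing any benefit of treatment. Slowly growing aggregates are thought to be lost as the cells divide, so E46K is included for compatibility with the seed and A53T for faster aggregation. Because the evidence is limited, first confirm that inclusion-bearing brain raises the signal at about four days above the same reporter's response to brain from control-inoculated mice. Only then compare treatments.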